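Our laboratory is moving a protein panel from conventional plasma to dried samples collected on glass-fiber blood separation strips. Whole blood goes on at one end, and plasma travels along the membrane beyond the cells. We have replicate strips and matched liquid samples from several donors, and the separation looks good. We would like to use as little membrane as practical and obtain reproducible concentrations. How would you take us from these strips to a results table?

A quick result from a snippet beside the red cells could be nearly twice what the rest of the plasma zone would give. Recovery per area peaks in those first 5 mm, drops sharply, and then dwindles slowly. This affects proteins across the abundance range, even when separation looks perfect. Choosing the right piece matters more than saving membrane.

1. Learn your device's profile. Take triplicates from two or more donors and assay successive 5 mm lengths, measuring from where the red cells end. Find the point at which recovery per area, without normalization, becomes fairly level.

2. Fix your window. By default, reject everything up to 5 mm and extract a single piece, the full width of the strip, running from there to 20 mm. It must contain only the plasma zone. Expect yield to fall by about a quarter along it, which is why small punches and drifting cuts add error.

3. Convert to volume using plasma volume = area × calibration factor. Derive the factor for this exact window from your liquid samples.

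4. Look for offsets affecting whole strips. Plot (response − replicate mean) / replicate mean for every protein on each strip. When the proteins shift as a group, apply normalized response = response × (mean total protein across strips / this strip's total protein). Put both versions in your table, as the adjustment also removes genuine donor differences in total protein.

5. Validate targets individually. Ask for a coefficient of variation below 20%, and review strip-to-liquid ratios across donors even if the overall correlation is nearly perfect. Hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2 tend to come out high, while hydrophilic and nucleic-acid-binding proteins may be underrecovered.

Support for these distances is slim and concerns repeatability more than trueness. Redo the first step for a different membrane or blood volume, an unusual hematocrit, or a shorter plasma run. Do not carry the distances over to ordinary dried blood spots.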